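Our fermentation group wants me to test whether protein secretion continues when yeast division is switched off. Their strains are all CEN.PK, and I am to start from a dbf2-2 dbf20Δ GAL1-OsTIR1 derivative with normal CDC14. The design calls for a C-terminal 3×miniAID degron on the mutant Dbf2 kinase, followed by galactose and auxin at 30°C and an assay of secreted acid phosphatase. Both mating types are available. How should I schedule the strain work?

What catches my eye is a degron on an already compromised kinase whose paralogue has been deleted. In W303, that combination of dbf2-2, dbf20Δ and C-terminal miniAID is lethal without induction, mostly through inadequate release of Cdc14 from the nucleolus. CDC14-TAB6-1, which eases Cdc14 anchoring, restores growth there. I cannot assume either result for CEN.PK, but if the lethality carries over, direct tagging would give me no correct clones and no explanation.

I will make a diploid homozygous for dbf2-2 and dbf20Δ and heterozygous for CDC14-TAB6-1, then tag one dbf2-2 copy. After dissecting tetrads on glucose at 25°C, I will genotype survivors and deduce the dead spores' genotypes, with untagged siblings as viability controls.

If tagged spores grow well with normal CDC14, also at 30°C uninduced, I leave the extra allele out. If they require it, it goes into all secretion controls, and I confirm that induction still stops growth. If neither kind lives, I try another depletion method. Any usable strain gets a western to check depletion. The diploid goes first on my schedule.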